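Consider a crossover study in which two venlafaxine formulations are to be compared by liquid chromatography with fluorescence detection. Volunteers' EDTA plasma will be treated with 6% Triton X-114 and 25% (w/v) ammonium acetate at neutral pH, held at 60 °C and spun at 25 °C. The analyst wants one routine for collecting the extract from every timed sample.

At 20–30% ammonium acetate, the surfactant-rich phase can lie between two aqueous layers. Decanting leaves the lower layer to dilute the extract, whichever detector follows.

Where high salt is unavoidable, count the layers, pour off the top one and try aspirating the bottom one by microsyringe. That step would lose its place as first choice if retained volume, recovery and matrix effect proved no better than with pouring alone.

For this crossover, accept a small sacrifice in average recovery: use 10% salt, which gives two layers, and decant.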